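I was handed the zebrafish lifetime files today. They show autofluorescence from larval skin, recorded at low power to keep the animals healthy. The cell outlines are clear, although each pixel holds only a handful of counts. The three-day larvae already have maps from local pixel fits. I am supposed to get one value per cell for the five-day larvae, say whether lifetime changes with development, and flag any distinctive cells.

If I pool photons per cell only in the older fish, I could manufacture an increase, possibly by recovering a slow tail that sparse fits miss. I will sum raw cell histograms at both ages and fit two exponentials by maximum likelihood, requiring 300 photons. Reports are mixed, and the shift can vary with counts and estimator, so I will measure it against the existing maps. Individual components will still repeat poorly. To flag cells, I will use phasors, the photon-weighted averages of cos(ωt) and sin(ωt), where ω is 2π times the repetition rate.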